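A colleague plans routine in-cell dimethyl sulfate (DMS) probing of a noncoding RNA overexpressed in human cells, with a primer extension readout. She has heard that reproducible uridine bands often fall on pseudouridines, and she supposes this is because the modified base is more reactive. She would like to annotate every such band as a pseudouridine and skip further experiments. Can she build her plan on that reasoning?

Her explanation is likely, but local environment could also produce the bands. The overlap is known for telomerase RNA overexpressed in HEK293 cells, where it is incomplete, and results differ between labs. She therefore needs to check her own RNA by mapping with the carbodiimide CMCT, including an alkaline stripping step. A probable pseudouridine gives a stop in CMCT-treated cellular RNA, but none without CMCT or in a CMCT-treated unmodified transcript. Until then, she should report the bands as possible pseudouridines and draw no structural conclusions from them.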